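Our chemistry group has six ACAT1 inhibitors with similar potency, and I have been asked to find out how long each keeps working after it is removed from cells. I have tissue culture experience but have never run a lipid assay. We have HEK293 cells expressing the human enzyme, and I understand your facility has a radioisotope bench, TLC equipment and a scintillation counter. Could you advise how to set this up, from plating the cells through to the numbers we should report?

I would treat the cells, wash out the inhibitor, and assay lysates in mixed micelles with excess cholesterol. Cholesterol builds up around inhibited ACAT1, so the usual oleate pulse in live cells can overshoot vehicle after washout and overstate recovery. Arrange radiation training first, then pilot one compound, aiming for a vehicle signal at least tenfold above blank and linear with time and protein.

1. Seed about 500,000 cells per well in six-well plates for roughly 80% confluence two days later. Coat with poly-D-lysine, because HEK293 cells wash off easily.
2. Treat triplicates for one hour at ten times each compound's cellular IC50. Include matched DMSO wells at every time point, wells kept in inhibitor throughout, and parental cells to gauge endogenous activity. Lysis and dilution could weaken inhibition, so first confirm that each compound gives dose-dependent inhibition without washout.
3. Wash three times with warm medium containing 0.5% BSA, then return to complete medium. Treat and wash some empty wells too, then add cells to test for drug released from the plastic.
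4. At 0, 0.25, 0.5, 1, 2, 4, 8 and 24 hours, rinse separate wells with cold PBS and lyse in 75 µL of 50 mM Tris (pH 7.8), 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Reserve some for a protein assay.
5. Vortex 10 µL lysate with 100 µL micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate) and leave on ice for five minutes. Add 10 nmol tritiated oleoyl-CoA complexed to fatty acid-free BSA and shake at 37°C for exactly ten minutes. Include lysate-free blanks.
6. Stop with chloroform:methanol (2:1). Add 50 µg unlabeled cholesteryl oleate as carrier and about 1,000 dpm of carbon-14 cholesteryl oleate to track losses, then add water and collect the lower phase.
7. Dry the extracts, redissolve in 40 µL chloroform, and run on silica in hexane:diethyl ether:acetic acid (80:20:1). Locate the ester near the front with iodine, let the color fade, scrape, and count both isotopes.
8. Correct for extraction losses, subtract the blank, and divide by (dpm per pmol × minutes × mg protein assayed). Plot activity as a percentage of matched vehicle against harvest time.

Report the curves, initial inhibition, recovery half-times with confidence intervals, and recovery at 24 hours from three independent experiments. If a compound never reaches 50%, report over 24 hours and check viability. These numbers describe duration of action in cells, which reflects drug retention as well as dissociation from the enzyme.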